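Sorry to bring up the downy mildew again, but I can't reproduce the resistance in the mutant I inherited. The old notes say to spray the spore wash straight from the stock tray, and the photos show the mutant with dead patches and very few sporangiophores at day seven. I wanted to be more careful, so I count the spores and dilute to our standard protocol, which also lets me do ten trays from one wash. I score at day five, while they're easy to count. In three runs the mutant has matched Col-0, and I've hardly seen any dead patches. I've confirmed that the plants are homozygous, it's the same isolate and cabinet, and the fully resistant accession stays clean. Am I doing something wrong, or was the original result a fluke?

My best bet is that your changes have hidden a real phenotype, since both dose and timing differ from the original.

- Your diluted inoculum is probably much weaker, and resistance that comes with late necrosis may only show at a heavy dose. Fewer infection sites can mean later, smaller dead patches.
- Day five may be too early. Downy mildew needs living tissue, so the mutant can match Col-0 until necrosis develops, then fall behind while Col-0 goes on to sporulate heavily.

To see which change matters, split one fresh wash into undiluted and standard doses, counting both. Spray the mutant and Col-0 side by side, and score separate pots at days five and seven. Stain some leaves with trypan blue, which reveals dead cells along hyphae before patches show.

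If resistance returns, adopt that counted dose and day, keeping the standard dose as a comparison. If the original conditions fail twice, check plant age and try the oldest seed stock before calling it a fluke.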